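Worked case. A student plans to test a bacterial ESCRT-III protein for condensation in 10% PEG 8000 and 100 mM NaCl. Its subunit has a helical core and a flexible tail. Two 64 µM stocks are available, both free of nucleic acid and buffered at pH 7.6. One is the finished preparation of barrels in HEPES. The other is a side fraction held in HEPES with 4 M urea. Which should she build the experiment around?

Contaminating RNA, a common source of misleading droplets, is not at issue, because neither stock contains nucleic acid.

The important difference is how far the chains have already associated. A native-looking complex seems the safer material, but forming it can turn flexible segments into fixed structural parts. These probably can no longer supply the transient contacts on which condensation depends, and under crowding the complexes simply clump.

The finished preparation can thus be expected to give irregular aggregates of barrels. Relying on it, she would score as negative a protein whose subunits can form droplets.

She should use the second stock, in which disassembly precedes contact with crowder and salt. First she should titrate urea against light scattering and circular dichroism, to confirm the lowest level that dissociates the barrels while preserving the core. Suppose it is about 3 M. She should go no higher than necessary, since urea also weakens condensation.

The urea must also persist after mixing. With equal volumes, the stock contributes 2 M, so the other solution needs (3 − 0.5 × 4)/0.5 = 2 M urea, along with 20% PEG and 200 mM NaCl. She should image after fifteen minutes, keeping crowded barrels as a comparison. To distinguish disassembly from denaturation, she should then test whether an assembly-defective mutant forms droplets with no urea at all.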